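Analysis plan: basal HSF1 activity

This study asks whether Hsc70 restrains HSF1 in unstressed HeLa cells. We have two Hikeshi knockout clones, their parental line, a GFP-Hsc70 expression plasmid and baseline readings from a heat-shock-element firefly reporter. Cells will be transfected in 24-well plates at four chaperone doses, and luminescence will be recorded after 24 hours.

The primary comparison will be GFP alone against GFP-Hsc70 with an added classical nuclear localization signal. Without Hikeshi, untargeted Hsc70 remains largely cytoplasmic even when abundant. We expect it to increase luminescence, possibly by preserving luciferase, although that explanation is untested. It will therefore serve only as a compartment control, alongside an export-tagged version, with localization verified by imaging. Each reading will be divided by that of constitutively expressed, otherwise identical luciferase in dose-matched wells. We will report repression only if nuclear Hsc70 reduces both this ratio and HSPA1A and DNAJB1 mRNA.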